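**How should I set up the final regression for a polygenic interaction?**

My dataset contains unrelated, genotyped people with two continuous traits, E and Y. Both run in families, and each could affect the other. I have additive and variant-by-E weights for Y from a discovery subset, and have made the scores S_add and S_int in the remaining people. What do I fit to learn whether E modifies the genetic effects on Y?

**Accepted answer**

You need a third score. Scan E additively in discovery, use those weights to build S_E in the held-out people, and verify that it predicts E. With traits and scores standardized, test β₄ in:

Y = β₀ + β₁S_add + β₂E + β₃S_int + β₄(S_int×S_E) + covariates + ε

Measured E appears only as a main effect. The tempting term S_int×E fails when Y actually modifies a genetic value g acting on E. Then E holds g×Y, S_int tracks g, and their product holds approximately g²×Y, which is bound to predict Y. Robust standard errors leave this biased estimate untouched, whereas S_E keeps g×Y out of the product.

Next, exchange the traits, rerun both scans and the regression, and correct for every pair and direction. One significant direction is persuasive only if its opposite had reasonable power, and even then it shows asymmetry without proving causation.

You sacrifice power, especially for uncommon binary outcomes, and a weak S_E makes the test unsuitable. Validation is largely by simulation, so try known null and one-way effects on your genotypes.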